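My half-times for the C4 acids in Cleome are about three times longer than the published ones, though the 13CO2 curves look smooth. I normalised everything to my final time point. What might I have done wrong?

My best bet is that normalising to the last point has folded a slow phase into your half-times. The C4 carboxyl position labels quickly, while the other carbons and the storage pools keep gaining label much longer. Half of the final value is then reached late, even though the curve looks smooth.

Replot the unnormalised data, corrected for natural abundance, with malate and aspartate separate. If they are still climbing at the end or show a slow phase, fit two exponentials with free amplitudes and compare the fast half-time. Check the paper's metric too, since loss of M+0 is faster than the rise in average enrichment. If this is Cleome gynandra, an NAD-ME species, aspartate is the better test.

Even a flat malate plateau can include non-photosynthetic malate. To check, regress malate M+0 (%) on aspartate M+0 (%) across samples from the first 20 seconds. Provided aspartate labels almost fully, 100 minus the intercept estimates the active percentage. This assumes similar turnover, so it can't give an independent half-time. It may not hold in Cleome and the gap may be small, so compare it with your plateau.

Next I'd suspect slow gas switching, which would delay everything, including 3PGA. Time a CO2 step at the chamber outlet. Chamber volume divided by flow should be only a second or two, so raise the flow, shorten the tubing or include the measured lag in the fit.

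If both check out, compare your assimilation rate, light, temperature and pool sizes with the paper's. Lower flux or larger active pools would make the slower turnover real.

Refitting may rescue these data, provided you have several points on the initial rise. Otherwise, repeat with samples at about 0, 5, 10, 20, 40 and 60 seconds, plus a few out to 30 minutes.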